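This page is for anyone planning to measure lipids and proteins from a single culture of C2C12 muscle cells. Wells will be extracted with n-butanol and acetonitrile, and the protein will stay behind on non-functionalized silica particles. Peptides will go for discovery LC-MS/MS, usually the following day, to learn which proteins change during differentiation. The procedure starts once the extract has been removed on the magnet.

1. Choose the rapid trypsin protocol even when you have all night. It identifies about 25–30% more proteins than standard trypsin overnight at room temperature, a margin known from one cell line.
2. For 100 µg of bead-bound protein, add 100 µL of the enzyme supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. These additives reduce disulfides and cap cysteines.
3. Add heat-stable rapid trypsin at 1:25. Do not substitute the enzyme or buffer, since the source of the advantage is unknown.
4. Shake at 1,000 rpm for 60 minutes at 60 °C. Ninety minutes gains nothing. If pressed, use 1:10 for 40 minutes, which gives similar depth for 2.5 times the enzyme.
5. Transfer the supernatant, add 50 µL of 2.5% trifluoroacetic acid to stop digestion, and desalt.
6. Assess protein counts, peptide counts and sequence coverage first. Missed cleavages will exceed overnight levels, but they reveal nothing about undetected proteins. Accept that rise and stay with the rapid protocol for discovery work.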